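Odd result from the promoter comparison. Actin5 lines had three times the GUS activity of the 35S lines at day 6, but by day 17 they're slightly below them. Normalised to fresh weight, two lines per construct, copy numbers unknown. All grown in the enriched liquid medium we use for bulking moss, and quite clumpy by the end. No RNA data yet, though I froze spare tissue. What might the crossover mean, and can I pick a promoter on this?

I wouldn't pick yet. First check whether your enriched medium contains glucose or sucrose, which would be my leading suspect. With 1% sugar, actin5-driven product can look normal for a week, then largely disappear over the next week or two. The mechanism is unclear, and 35S may or may not respond similarly.

The other likely cause is culture ageing. Actin5 may be most active in growing protonema, and by day 17 your clumps were probably shaded, short of nutrients and differentiating. GUS is stable, so steady 35S expression could catch up as growth slows.

Look at the absolute values to see whether actin5 fell or 35S rose, and whether both lines of each construct agree. With only two lines each, copy number and insertion effects could account for much of the difference. Fresh weight is also unreliable because clumps hold variable amounts of water.

Re-assay the frozen tissue per milligram of soluble protein. If the crossover disappears, normalisation was the likely cause. If it remains, run RT-qPCR for GUS against two stable non-actin references. Falling transcript in the actin5 lines points to promoter activity, while steady transcript suggests translation or protein turnover. The same tissue can give you copy numbers by qPCR.

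Then repeat in sugar-free production medium with ideally five or more lines per construct, equal inocula and samples on days 6, 10, 14 and 17. If your bulking medium has sugar, add the same amount to a parallel set. A crossover only in that set means you should produce without sugar. Include a sugar-free set blended into fresh medium weekly, where actin5 should keep its lead if ageing is responsible. Choose on total activity per litre at your intended harvest time.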